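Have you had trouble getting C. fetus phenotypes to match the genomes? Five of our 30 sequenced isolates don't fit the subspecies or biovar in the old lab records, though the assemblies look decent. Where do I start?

Mismatches are well documented in C. fetus, and five in 30 isn't alarming. My best bet is the old phenotyping, since glycine tolerance and H2S both vary with inoculum and medium. Start by listing which test each disagreement rests on, and whether the five share a year or operator. Where the record says biovar venerealis but the genome says intermedius, check when the strip was read, because slow H2S producers can still be negative at the standard 72 hours.

Next, check how the genomic calls were made. Single subspecies markers can mislead, and insertion sequences such as ISCfe1 can drop out of otherwise good assemblies. Build a core genome SNP tree with reference genomes, since MLST has too little resolution, and map raw reads to the markers. For biovar conflicts, inspect the L-cysteine transporter genes, where a deletion is associated with H2S negative strains.

The third possibility is a swapped or mixed stock. Look for mixed bases in the reads and unexpected identity with freezer neighbours.

The deciding test is to revive the earliest stocks, purify them and repeat 1% glycine and H2S (lead acetate over 0.02% cysteine medium, read at 72 hours and five days) blind, in duplicate, with reference strains and a few concordant isolates. Take DNA from those same cultures. If the phenotype now fits, the record was probably wrong, and if the DNA differs, suspect a mix-up.

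If both results hold, the discordance is real, as glycine tolerance doesn't follow lineage perfectly and a complete transporter doesn't guarantee detectable H2S. Record genomic clade and phenotype separately, and keep the original entry.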